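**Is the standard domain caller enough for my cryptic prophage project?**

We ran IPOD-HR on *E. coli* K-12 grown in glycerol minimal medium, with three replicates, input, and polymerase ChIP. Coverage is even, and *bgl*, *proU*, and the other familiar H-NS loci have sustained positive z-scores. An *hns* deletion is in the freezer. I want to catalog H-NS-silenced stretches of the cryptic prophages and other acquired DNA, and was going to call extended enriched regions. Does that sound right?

**Best answer:** Yes, go ahead. Looking only for enrichment goes wrong when a silencer's complexes are depleted from the interphase. That happens with Rok in *Bacillus subtilis*, and apparently with much H-NS-associated, AT-rich DNA in *Vibrio cholerae*, whose positive domains are instead GC-richer and weighted toward metabolism. There you would call both signs and make sure the troughs predate polymerase subtraction. Your known H-NS loci score positive in your own organism and protocol, so the ordinary procedure suits your question.

1. Produce two smoothed versions of your robust z-scores, one with a 256 bp window and one with a 512 bp window.

2. Find the 90th percentile of the 256 bp version. This is a conventional starting cutoff, and you can substitute the 75th for a more inclusive catalog.

3. Begin a domain at any span of 1,024 bp or longer where the 512 bp version has a median above the cutoff. Lengthen it for as long as the median qualifies, ending it if the signal crosses zero.

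4. Retain domains that recur across replicates, carry little polymerase, and have sufficient uniquely mapped input reads. Prophages can contain repeated insertion sequences, so record poorly mapped positions as missing.

5. Ask whether the calls have more AT, mobile DNA, and known H-NS sites than the rest of the chromosome. Use randomly repositioned intervals of matching lengths as the null, and run this test before selecting on base composition. Check that your familiar loci were recovered as well.

6. If you profile the deletion, reuse the parent strain's domain boundaries. Treat higher polymerase occupancy and transcript abundance as the deciding evidence. Go through the domains one at a time, because derepression may be confined to a minority.

An IPOD peak does not identify the protein responsible, so describe new regions as candidates until binding data or the mutant back them up.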